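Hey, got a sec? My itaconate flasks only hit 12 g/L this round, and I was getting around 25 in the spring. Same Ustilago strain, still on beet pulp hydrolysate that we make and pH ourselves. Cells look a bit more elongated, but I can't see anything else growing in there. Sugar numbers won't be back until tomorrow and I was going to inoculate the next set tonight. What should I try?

I'd suspect the hydrolysate batch, most likely extra nitrogen, since Ustilago only makes itaconate properly once nitrogen runs out. Next come poor buffering and inhibitors or salt from hydrolysis and neutralization, which can stress cells into elongating. Low sugar is also possible.

Check the old flasks' pH and biomass now. Heavier growth than in spring points to nitrogen, so cut the added ammonium. Poorer growth suggests inhibitors or low sugar, and a pH much below 5 calls for more buffer. Also look up how much base this batch took compared with spring. Extra acid takes more base to neutralize, leaving more salt, and more nitrogen too if you use ammonia.

Go ahead tonight, but make it a comparison, in duplicate: your usual recipe, half the added nitrogen, hydrolysate diluted by half with glucose making up the expected sugar, and a defined glucose control. Include spring hydrolysate if you have any. Start them all near pH 6.5 with 100 mM MES or about 33 g/L calcium carbonate, and freeze a starting sample of each. With carbonate, acidify samples before analysis to redissolve any calcium itaconate.

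If less nitrogen fixes it, you're done. If only dilution helps, think inhibitors, salt or nitrogen from the hydrolysate itself. If the glucose control is poor too, restart from the freezer stock and check aeration.

Tomorrow, look at the starting sugar first. If it's about half the spring value, just top up the flasks.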